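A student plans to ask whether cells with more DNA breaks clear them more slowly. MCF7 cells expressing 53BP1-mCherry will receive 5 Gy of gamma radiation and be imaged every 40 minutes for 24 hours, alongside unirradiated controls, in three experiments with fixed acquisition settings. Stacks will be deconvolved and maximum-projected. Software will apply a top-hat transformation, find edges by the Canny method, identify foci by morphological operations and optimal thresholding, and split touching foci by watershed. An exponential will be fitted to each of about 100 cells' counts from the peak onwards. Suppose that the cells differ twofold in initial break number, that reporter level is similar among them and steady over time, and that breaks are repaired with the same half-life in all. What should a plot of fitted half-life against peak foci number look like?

The obvious expectation is a flat band of points. In exponential decay, the half-life does not depend on the starting number. With an illustrative half-life of 6 hours, a cell peaking at 80 foci falls to 40 in the same time that a cell peaking at 40 falls to 20. The first cell removes more foci per hour, but the same fraction.

The detection threshold could in principle undo this, since a strict one misses dim foci and a lenient one counts noise. To tilt the plot, though, the error would have to distort the decay differently in heavily and lightly damaged cells. Missing a constant fraction of foci lowers the peak and leaves the half-life unchanged. Here the reporter level is similar and steady, acquisition is fixed, and the top-hat step removes diffuse background, so foci should be about equally detectable across cells and over time. A few false spots would lift the tail and lengthen the fitted half-life slightly more in low-count cells, but that is small against peaks of dozens of foci spanning only a twofold range, and the unirradiated controls show the size of that floor.

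The flat expectation therefore holds. The roughly 100 points should span about twofold in peak number and scatter around one common half-life, a little more widely at low counts, with a slope and correlation near zero in each experiment.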